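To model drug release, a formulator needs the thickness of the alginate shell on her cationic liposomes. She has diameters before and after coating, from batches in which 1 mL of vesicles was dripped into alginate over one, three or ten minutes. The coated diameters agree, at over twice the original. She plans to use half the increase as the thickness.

Half the increase equals thickness only for single vesicles. During dripping, early vesicles become negative and probably bind positive latecomers. Measured growth then combines shell and clustering, and every slow schedule may cluster alike.

Nearly simultaneous arrival should reduce the clustering term. Therefore, inject the whole milliliter at once into vigorously stirred excess alginate, in replicate, alongside dripped controls. Lower size and polydispersity would suggest the original estimate was inflated. The benefit is unproven for alginate. If microscopy still shows clusters, test both less and more polymer before calculating thickness.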